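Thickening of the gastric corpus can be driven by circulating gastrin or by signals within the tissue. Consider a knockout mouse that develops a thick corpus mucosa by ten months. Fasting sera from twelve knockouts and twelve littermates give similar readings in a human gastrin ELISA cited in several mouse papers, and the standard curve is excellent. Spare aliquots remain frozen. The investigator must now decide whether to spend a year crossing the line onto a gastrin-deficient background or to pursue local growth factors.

Before choosing either project, show that the kit detects raised gastrin in mice. A human ELISA can miss established mouse hypergastrinaemia despite published use, so these readings cannot yet justify abandoning the cross. Spike recovery and dilution checks are useful but insufficient, because human spikes do not test recognition of the mouse hormone and cross-reacting material can dilute linearly.

Assay sera from about four mice that cannot secrete acid and four normal mice, matched for age, fasting and cold handling. Calculate the fold change as exp(mean ln positive − mean ln normal), with a Welch confidence interval on the log scale. Require clear separation of roughly the size established for that line. Also dilute high serum into the normal range, since a kit that detects a huge rise may miss a doubling.

If separation is absent or strongly compressed, retest unthawed study aliquots by a mouse-validated radioimmunoassay and plan from those values. If the controls pass, the knockout comparison can guide the choice. Evidence of this failure is limited to one kit, so let the controls judge yours.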